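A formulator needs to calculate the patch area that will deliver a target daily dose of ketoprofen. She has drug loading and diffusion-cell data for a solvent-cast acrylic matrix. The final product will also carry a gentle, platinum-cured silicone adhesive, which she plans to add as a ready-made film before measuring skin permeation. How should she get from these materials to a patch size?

Area equals daily dose divided by daily delivery per unit area. That delivery depends on drug crossing the acrylic–silicone interface, so the construction must be settled first. Cured gel is designed to release from skin and probably releases from acrylic likewise, whereas liquid can wet and anchor before crosslinking. Therefore, spread the silicone uncured on the matrix and heat it there, initially at 80 °C for 20 minutes. Curing now depends on the substrate, so keep residual solvent under 1% and apply 15–20 mg/cm², clear of the borderline 10. Verify clean peeling and ketoprofen content, then measure permeation.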